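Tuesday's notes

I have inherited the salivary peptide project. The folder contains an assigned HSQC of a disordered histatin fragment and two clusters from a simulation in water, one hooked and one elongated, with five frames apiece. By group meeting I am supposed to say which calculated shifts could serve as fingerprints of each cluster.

My instinct is to keep nearby waters for better amide protons. But I need differences, where steady errors cancel, and five arbitrary hydration patterns could drown those differences. I'll delete the waters and use COSMO alone.

SPARTA+ goes first, since DFT may discriminate no better. Atom identity won't tell me where to look, so I'll test every nucleus for |mean gap| / √(mean within-cluster variance) > 3.29.

The evidence is slim and other groups' findings vary, so I'll redo a few residues hydrated and check whether the clusters blur.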